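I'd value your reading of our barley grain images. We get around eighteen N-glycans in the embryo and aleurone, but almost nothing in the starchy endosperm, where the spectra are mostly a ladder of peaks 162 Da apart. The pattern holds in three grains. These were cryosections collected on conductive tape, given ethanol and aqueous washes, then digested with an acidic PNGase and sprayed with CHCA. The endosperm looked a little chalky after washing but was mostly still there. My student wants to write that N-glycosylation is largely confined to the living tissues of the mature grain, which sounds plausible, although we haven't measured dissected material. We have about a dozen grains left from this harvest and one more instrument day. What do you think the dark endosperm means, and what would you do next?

I think the dark endosperm most likely reflects interference from starch. The 162 Da ladder points to hexose oligomers from starch or beta-glucan, which suppress glycan ions, and three grains would reproduce that artefact faithfully. Poor enzyme access may contribute. The endosperm may also be lower in N-glycans, since its main storage proteins are essentially unglycosylated, but these images can't establish that.

1. Before the instrument day, dissect three or four grains, keeping aleurone out of the endosperm. Extract protein, digest with trypsin, release and clean up the glycans, and compare tissues per unit protein. This is the deciding experiment.
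2. Spot equal amounts of a glycan standard on endosperm, embryo and bare tape. A weak endosperm signal confirms suppression.
3. On adjacent sections from two or three grains, compare your usual prep with longer aqueous washes and with alpha-amylase followed by thorough rinsing, since amylase itself generates oligomers. Check starch removal with iodine on a spare section.
4. Include an amylase-treated section without PNGase, and a blank without tissue, because some amylases are glycoproteins.

Keep the remaining grains for repeating whatever works. If imaging stays dark, report the extracts alongside it. For now, your student can write that N-glycans were detected mainly in the embryo and aleurone, while hexose oligomers prevented reliable assessment of the starchy endosperm.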